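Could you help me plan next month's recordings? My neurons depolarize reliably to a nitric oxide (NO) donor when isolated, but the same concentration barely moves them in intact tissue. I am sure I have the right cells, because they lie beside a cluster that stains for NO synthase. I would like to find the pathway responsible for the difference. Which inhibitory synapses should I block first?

That neighboring cluster may already supply enough NO to saturate your neurons' response, even without contacting them. Test this before blocking synapses.

Inhibit NO synthase in some preparations and give others time-matched vehicle. Try 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. This comes from limited snail work, so adjust the timing until any recovery levels off. Then apply your usual donor dose and compare the voltage changes between groups. If inhibition restores the depolarization, the tissue's own NO was probably hiding it.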